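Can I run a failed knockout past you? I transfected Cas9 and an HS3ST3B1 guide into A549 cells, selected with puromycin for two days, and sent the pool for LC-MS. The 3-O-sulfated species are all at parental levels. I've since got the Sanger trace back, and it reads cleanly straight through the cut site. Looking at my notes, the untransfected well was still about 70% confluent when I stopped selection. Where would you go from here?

I'd fix the selection and repeat. The untransfected well should have been essentially dead, so your pool is probably mostly untransfected cells. That explains both the clean trace and the parental LC-MS, and it means the guide hasn't had a fair test.

Run a kill curve with fresh puromycin from 0.5 to 4 µg/mL, and take the lowest dose that kills everything in two to three days. A549 usually needs around 1 to 2 µg/mL. Plate at about 30% confluence, since crowded cells survive better. If they survive the top dose, check whether your stock already carries resistance from an earlier transduction. Confirm that your construct has the puromycin marker, too.

Delivery is the next suspect, as A549 can transfect modestly. Include a GFP well, start selection 24 hours after transfection, and stop once the untransfected control is dead. Prolonged selection will kill transiently transfected cells as well. If few cells turn green, switch to electroporating Cas9 protein with synthetic guide, which needs no selection. Lentivirus is the fallback.

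I'd also try two or three guides in the early coding sequence, alongside one known to cut. If only that control edits, your guides are the problem. About a week after transfection, sequence the pools and compare them with parental using ICE or TIDE. Aim for roughly 70% frameshifts or better before paying for more LC-MS. Below that, isolate clones and keep two or three with every allele disrupted.

Before ordering anything, check your guides and genotyping primers against HS3ST3A1, which is nearly identical across the sulfotransferase domain. It also makes much the same products, so even a true HS3ST3B1 knockout could leave the LC-MS largely unchanged. Run qPCR for the isoforms now, and if both are expressed, plan a double knockout. Use a specific guide for each in successive rounds, because the genes are neighbors and simultaneous cuts can delete the DNA between them.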